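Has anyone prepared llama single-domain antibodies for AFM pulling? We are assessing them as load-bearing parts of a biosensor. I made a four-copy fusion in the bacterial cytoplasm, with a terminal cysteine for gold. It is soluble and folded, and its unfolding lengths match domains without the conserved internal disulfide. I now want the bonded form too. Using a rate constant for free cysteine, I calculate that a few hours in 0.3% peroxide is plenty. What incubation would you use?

Rate constants for free thiols do not predict how fast cysteines react inside an Ig fold. The surrounding protein probably excludes the oxidant, so your sample could still be mainly reduced several days later. Adding copper matters much more than extending the incubation.

Exchange into buffer without chelators or reducing agents, and leave the fusion overnight with both 0.3% H₂O₂ and 1 mM CuCl₂. Try refrigerated and room-temperature samples side by side. Follow with 20 mM TCEP for 30–60 minutes on ice, which regenerates the exposed gold-binding thiol but should spare the internal bridge. Finish with size exclusion.

This is established for only a few titin constructs, so test it on your antibody. Multiply the number of residues enclosed by the bridge by 0.4 nm to predict the loss in contour length, then find the proportion of unfolding events showing that loss. Make sure your pulls also unfold the untreated fusion completely. Because the mixture can attack side chains, look for mass changes and aggregates before trusting any force values.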